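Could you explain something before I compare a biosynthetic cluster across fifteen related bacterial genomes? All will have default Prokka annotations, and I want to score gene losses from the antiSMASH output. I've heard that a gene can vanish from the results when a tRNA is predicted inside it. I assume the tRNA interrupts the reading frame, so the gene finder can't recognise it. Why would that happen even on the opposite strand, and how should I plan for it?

The reading frame needn't be interrupted at all. The cause is a known rule in Prokka: the gene finder proposes the coding sequence, and Prokka then discards it for overlapping a predicted RNA. The rule ignores strand, and antiSMASH simply reads what is left.

Whether a particular tRNA is real is harder to say. Poorly paired stems, a position opposite a conserved gene and more ordinary copies elsewhere would make me suspect a spurious call. Prokka deletes the gene either way, though, so your scoring needn't wait on that.

1. Collect unannotated FASTA for all fifteen genomes.
2. Run each with `antismash --taxon bacteria --genefinding-tool prodigal --output-dir g01 g01.fasta`, changing the names as you go. This is the step that bypasses the rule.
3. Match the genes by protein similarity and neighbourhood, and copy over any locus tags you need by coordinates and strand.
4. Test whatever still looks absent with tblastn.

Where a gene reappears and has close homologues, enter it as present with a note about the overlap, and report only the confirmed absences as losses.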